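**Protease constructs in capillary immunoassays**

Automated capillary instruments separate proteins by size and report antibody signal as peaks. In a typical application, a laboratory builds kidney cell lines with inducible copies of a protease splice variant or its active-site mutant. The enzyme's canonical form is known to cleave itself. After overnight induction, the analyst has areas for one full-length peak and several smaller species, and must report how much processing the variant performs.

Each fragment peak collects cleavage products, whichever enzyme made them. Assigning them all to autolysis can mislead, because a variant in a new host may be cut mainly by other proteases, and mutation removes only its own contribution.

For both lines, divide fragment area by fragment plus full-length area. Peaks lost in the mutant depend on the construct's activity, an unchanged fraction implicates other enzymes, and a partial fall suggests both. Confirm with directly denatured lysates and a substrate assay, since active and inactive proteins can give nearly identical traces.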